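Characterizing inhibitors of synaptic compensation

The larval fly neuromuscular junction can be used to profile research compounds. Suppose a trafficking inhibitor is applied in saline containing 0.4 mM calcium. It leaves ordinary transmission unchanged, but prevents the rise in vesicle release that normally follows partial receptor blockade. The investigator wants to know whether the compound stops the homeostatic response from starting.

Low calcium can conceal potentiation that was successfully induced. Repeat at 1.5 mM under two-electrode voltage clamp, holding magnesium constant and testing compound and vehicle with and without blockade. Compare quantal content, the ratio of mean evoked to mean miniature amplitude. Next, block receptors at 0.3 mM and record immediately at 1.5 mM, keeping the compound present. Full compensation argues for intact induction and calcium-sensitive expression. The precedent comes from genetic disruption of one pathway, including muscle-only knockdowns with normal baselines, so each compound needs its own test.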